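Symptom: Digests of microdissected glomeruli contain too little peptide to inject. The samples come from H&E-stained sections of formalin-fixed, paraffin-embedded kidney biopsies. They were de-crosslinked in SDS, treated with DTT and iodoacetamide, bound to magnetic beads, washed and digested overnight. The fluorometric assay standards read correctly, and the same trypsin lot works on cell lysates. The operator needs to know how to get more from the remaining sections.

The usual first response is to add more bead washes, but washing after alkylation is not a dependable rescue. Reducing and alkylating directly in H&E lysate can forfeit up to 80% of the peptides, with eosin the likely culprit.

Remedy: Prepare fresh lysate without either reagent. Bind the protein to SP3 beads in about 70% acetonitrile, then rinse twice with 70% ethanol and once with acetonitrile. Resuspend in ammonium bicarbonate, and only then reduce, alkylate and digest. Recovery should approach that of unstained sections. Verify this on spare kidney, because the evidence comes from brain.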